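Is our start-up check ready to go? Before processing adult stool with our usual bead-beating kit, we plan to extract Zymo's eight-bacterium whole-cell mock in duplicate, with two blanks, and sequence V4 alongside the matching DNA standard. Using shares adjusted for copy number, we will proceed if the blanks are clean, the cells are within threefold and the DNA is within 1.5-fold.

Your decision rests on a control matching its label, which is fair only if good methods can actually reach that label. Otherwise, the product's behaviour gets blamed on the procedure. ATCC's 20-strain whole-cell mix is the troublesome example: for unknown reasons, it can give over 30% Bacillus against a nominal 6%, so a sound kit could fail your threshold. A mock that every method distorts like that can't be used to judge kits.

Your control, however, is Zymo's eight-bacterium mock, for which recovery within threefold is achievable with ordinary stool extraction and V4 sequencing. Your DNA limit is realistic too. The Bacillus anomaly belongs to a different product, and you are asking your kit to meet an attainable target. Run the check as written, and start on the stool if it passes.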